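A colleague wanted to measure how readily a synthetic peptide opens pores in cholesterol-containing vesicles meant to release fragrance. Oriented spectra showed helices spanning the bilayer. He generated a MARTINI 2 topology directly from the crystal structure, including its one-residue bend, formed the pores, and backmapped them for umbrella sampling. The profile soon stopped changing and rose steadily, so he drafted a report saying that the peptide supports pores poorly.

Taking secondary structure from the crystal is customary, but here it creates a hinge that can leave peptides stuck in U shapes. These outlast atomistic sampling, so even an unchanging profile may be tens of kJ/mol too high. Given his spectra, he should repeat the preparation with every residue helical. That remedy is lightly tested and has not worked uniformly elsewhere, so he should compare U-shaped and spanning populations in both preparations, before and after backmapping, and report both profiles. A lower curve alone proves nothing.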